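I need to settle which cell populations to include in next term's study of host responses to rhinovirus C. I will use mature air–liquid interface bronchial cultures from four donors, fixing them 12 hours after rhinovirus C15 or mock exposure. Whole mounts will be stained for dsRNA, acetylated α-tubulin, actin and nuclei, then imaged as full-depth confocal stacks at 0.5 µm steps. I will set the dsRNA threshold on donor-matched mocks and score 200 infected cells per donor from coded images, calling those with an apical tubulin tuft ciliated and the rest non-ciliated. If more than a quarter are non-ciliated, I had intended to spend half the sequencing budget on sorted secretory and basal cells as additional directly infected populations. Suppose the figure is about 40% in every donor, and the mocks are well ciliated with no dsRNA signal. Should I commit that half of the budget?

Forty percent of 200 cells carries a sampling margin of about seven percentage points, so with four donors agreeing I am comfortably above my threshold. Coded images limit scoring bias, and clean mocks make nonspecific dsRNA staining unlikely. Full-depth stacks with actin outlines should also keep me from missing a tuft in another plane or assigning signal to a neighbour. I can believe that many infected cells lack tufts.

The budget, though, depends on what those cells were when the virus entered. Rhinovirus C uses CDHR3, which in airway epithelium is concentrated in ciliated cells, so extensive infection of secretory and basal cells would be surprising. Infection also damages ciliated cells and can strip them of their cilia, though results on early cilia loss differ between labs. I would be identifying the cell type by a structure that the virus may remove, and my rule puts every such cell in the non-ciliated group.

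Is 12 hours too early for that? It is long enough for a round of rhinovirus replication, and I am selecting cells with enough replication to show dsRNA, so I cannot assume they are intact. Well-ciliated mocks show only that handling preserves cilia in uninfected cultures. Agreement among donors does not help either, since the same injury would recur in each. If the virus entered only ciliated cells and two in five lost their tufts, I would get exactly this result. I would then spend half the budget sequencing bystanders and risk interpreting their interferon response as a response to direct infection.

I think cilia loss is the likelier explanation, although these images cannot exclude a wider tropism. I will not commit the money on this count. First I will stain matched cultures for dsRNA alongside markers that do not require a tuft, using FOXJ1 and basal bodies for the ciliated lineage and SCGB1A1, MUC5AC and KRT5 for the others. Since ciliated markers may also fade, only positive identification will count. Secretory and basal cells get that half of the budget if they still make up more than a quarter of infected cells.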